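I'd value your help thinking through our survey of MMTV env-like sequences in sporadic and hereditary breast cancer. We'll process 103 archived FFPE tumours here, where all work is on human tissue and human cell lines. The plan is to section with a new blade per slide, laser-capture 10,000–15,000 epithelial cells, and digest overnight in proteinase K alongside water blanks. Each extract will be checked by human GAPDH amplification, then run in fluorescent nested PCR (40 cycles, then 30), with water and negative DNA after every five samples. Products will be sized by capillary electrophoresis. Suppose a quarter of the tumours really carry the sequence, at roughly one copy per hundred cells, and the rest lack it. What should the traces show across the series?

Let's count templates first. Each positive capture holds roughly 100–150 copies before losses. Sectioning, fixation and aliquoting reduce that, and abundant GAPDH cannot guarantee detection of so rare a target. Still, with short amplicons and a generous share of the extract, we should have several amplifiable copies, enough for nested PCR. We may lose the most degraded samples.

Could mouse DNA, which carries endogenous MMTV, give us false peaks? A trace would suffice, but we have no mouse work to supply it, and fresh blades and laser capture limit transfer from blocks. Reagent contamination or amplicon carryover is possible with 70 cycles, but anything frequent enough to mimic a quarter of the series should also appear among our many blanks and negative DNAs.

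So we expect a peak of the predicted size in about 26 tumours, or somewhat fewer through dropout. The remaining tumours should amplify GAPDH but show no env peak, and the water and negative DNA traces should lack it too. Positives should not track processing order. We read the peaks as present or absent, because their heights after nested amplification say little about starting copy number.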